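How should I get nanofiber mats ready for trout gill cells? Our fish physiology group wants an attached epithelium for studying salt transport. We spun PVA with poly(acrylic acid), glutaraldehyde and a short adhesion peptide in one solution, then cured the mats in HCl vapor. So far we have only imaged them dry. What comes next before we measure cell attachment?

Soak them in 1 M NaOH for 12 hours at room temperature before any other liquid, taking care with the caustic solution. Only then rinse with medium until its pH stops shifting. The cured fibers survive water, but the blended peptide seeps out unless base comes first, and its adhesion benefit goes with it. I cannot vouch for trout cells specifically, so compare attachment after gentle shaking against base-treated mats lacking peptide. Retention over weeks is also unproven, so follow a fluorescent version of the peptide if your cultures will run that long.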